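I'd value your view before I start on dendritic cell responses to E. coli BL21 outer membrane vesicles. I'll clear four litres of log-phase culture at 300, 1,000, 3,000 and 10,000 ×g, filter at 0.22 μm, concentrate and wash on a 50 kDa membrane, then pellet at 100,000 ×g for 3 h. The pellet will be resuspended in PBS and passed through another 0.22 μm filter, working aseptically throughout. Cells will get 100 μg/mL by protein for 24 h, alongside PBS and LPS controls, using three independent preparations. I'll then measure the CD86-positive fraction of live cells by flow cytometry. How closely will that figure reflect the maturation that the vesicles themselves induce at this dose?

CD86 staining reports dendritic cell activation regardless of its source, so the useful test is whether this preparation would give a signal if it contained no vesicles.

Live bacteria would certainly do so, and could multiply over 24 hours. However, the clearing spins remove nearly all of them, and E. coli is efficiently retained by an intact 0.22 μm filter. There are two such filtrations, the second after concentration and pelleting, followed by aseptic handling. Carryover would require both barriers to fail, and repeated failure across three preparations is very unlikely. Plating an aliquot provides simple confirmation.

Non-vesicular material is the other candidate. Small medium components and most soluble proteins are lost in the wash or remain in the ultracentrifuge supernatant. Flagella often contaminate such pellets, but BL21 is essentially non-flagellated. Some LPS aggregates and membrane fragments could co-purify and activate cells alone, although log-phase harvest limits lysis. To change the answer, they would have to supply stimulation that the vesicles could not. At 100 μg/mL protein, the vesicles themselves carry roughly tens of micrograms of LPS per millilitre or more, far above the nanogram levels that mature dendritic cells. That LPS, along with their lipoproteins, is part of the vesicles' own activity.

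The CD86-positive fraction should therefore closely reflect vesicle-induced maturation at this dose. Expect it to be well above PBS and probably near the LPS control. Since the response is likely saturated, it describes maturation among surviving cells at a high dose, and comparing potency would require a titration.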